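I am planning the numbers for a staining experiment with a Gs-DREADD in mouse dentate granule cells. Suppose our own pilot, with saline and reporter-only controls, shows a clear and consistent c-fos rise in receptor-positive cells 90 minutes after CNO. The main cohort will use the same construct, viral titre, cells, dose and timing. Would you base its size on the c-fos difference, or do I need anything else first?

Yes, size it on your pilot's c-fos difference. The trouble comes when c-fos is assumed to report Gs signalling, often on the strength of Gq work. In mouse AgRP neurons, for instance, Gs-DREADD activation raises phosphorylated CREB at two hours without detectably raising c-fos. Your controlled pilot would already have shown that c-fos follows activation in exactly the preparation you will use.

Take the CNO-minus-saline difference in the percentage of receptor-positive cells stained, and the standard deviation between mice. Run an ordinary power calculation, round up, and proceed with c-fos as your primary readout.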